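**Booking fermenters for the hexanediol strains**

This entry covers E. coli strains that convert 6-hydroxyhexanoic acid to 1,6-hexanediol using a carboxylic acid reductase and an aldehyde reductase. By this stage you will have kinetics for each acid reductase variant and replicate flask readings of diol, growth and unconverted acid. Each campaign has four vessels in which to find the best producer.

1. Reserve a vessel for the slowest variant with normal growth and roughly wild-type flask titer. Faster enzymes can overload cells with aldehyde at fermenter flux, which flasks may miss. Judge speed by kcat × S/(Km + S) across plausible substrate concentrations S.
2. Keep it despite leftover acid, because excessive activity also leaves acid.
3. Add wild type, the best flask producer and a variant filling the largest activity gap, because the optimum is unknown.
4. Replicate the winner, because evidence favoring slow variants is sparse.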